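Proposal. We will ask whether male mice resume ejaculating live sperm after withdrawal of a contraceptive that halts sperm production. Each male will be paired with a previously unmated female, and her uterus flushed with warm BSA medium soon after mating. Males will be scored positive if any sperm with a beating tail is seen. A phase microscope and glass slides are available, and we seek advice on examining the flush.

Review. Sperm left from an earlier mating might concern some readers, but the females will be unmated.

The design also puts adhesive cells against a surface while assessing their movement. Attachment misleads whenever the result depends on how far cells travel. Fresh ejaculated mouse sperm mostly stick to glass by their heads even in albumin, probably through the action of accessory secretions, so measuring their speed requires a nonadhesive surface validated on such samples.

Here, however, the score depends only on seeing a tail beat. Tethered sperm go on beating, so a male is positive whether his sperm are attached or free. Sticking is likely and cannot change that answer. Place the flush promptly on ordinary warm slides, add coverslips, scan systematically through the depth of each preparation, and record whether any tail is active.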